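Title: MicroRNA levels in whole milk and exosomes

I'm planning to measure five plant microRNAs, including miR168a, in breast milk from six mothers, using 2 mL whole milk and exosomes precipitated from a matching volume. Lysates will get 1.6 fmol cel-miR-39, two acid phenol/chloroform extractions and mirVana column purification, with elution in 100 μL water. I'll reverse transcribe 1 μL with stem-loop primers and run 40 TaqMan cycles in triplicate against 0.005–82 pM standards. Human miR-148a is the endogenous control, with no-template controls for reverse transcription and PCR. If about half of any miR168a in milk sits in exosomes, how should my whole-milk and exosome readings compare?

The exosome reading should be about half the whole-milk reading, or roughly one cycle later, after cel-miR-39 correction. Whole milk includes the exosomal pool, and your starting, elution and reverse transcription volumes match, so pelleting adds no concentration advantage. This assumes that precipitation collects most exosomes and both readings fall within your standards.

Fat and protein could reduce RNA recovery from whole milk, but the spike passes through the same extraction and corrects for that. At full recovery it gives 16 pM, comfortably within your range. Because one cycle is a modest gap, average the triplicates and compare paired ratios across the six mothers, expecting scatter around 0.5.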